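An immunologist used to pig blood would assume that half an hour captures the light from a stimulated neutrophil burst. Horse blood, for unknown reasons, can take nearly an hour to peak, so the recording stops on the upslope and a slow response looks weak. Any observation window fitted to fast cases understates what slower ones can achieve.

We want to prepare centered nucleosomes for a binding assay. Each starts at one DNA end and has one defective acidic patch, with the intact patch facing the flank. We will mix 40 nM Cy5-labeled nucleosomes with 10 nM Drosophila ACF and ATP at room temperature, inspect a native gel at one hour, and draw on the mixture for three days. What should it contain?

One early look is being used to certify a final product, although anything slow will still be under way. The cases match in logic, without any known shared mechanism.

| Horse blood | Sliding reaction |
|---|---|
| Half-hour recording | One-hour gel |
| Light still rising | Octamer passing the center |
| Late peak | Arrival at the far end |

ACF moves these octamers toward their intact patch, through the center and onward. With less enzyme than nucleosome, the onward leg takes overnight to days, probably because equilibration is slow. Expect a reassuring centered band, followed by a stock that drifts toward the end while you use it.

Before relying on this preparation, sample a pilot at 1, 4, 17, 48 and 90 hours. Run 100 nM ACF alongside, sampled from 15 seconds, to reveal the likely destination sooner. If the band rises and then falls, treat the centered species as an intermediate, and do not use the active mixture as a centered stock.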